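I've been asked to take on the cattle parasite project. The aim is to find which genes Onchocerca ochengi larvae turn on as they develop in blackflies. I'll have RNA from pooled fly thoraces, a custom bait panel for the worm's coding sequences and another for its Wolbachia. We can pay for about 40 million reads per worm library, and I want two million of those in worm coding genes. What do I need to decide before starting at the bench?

The biggest decision is what goes into the libraries. It's tempting to trust the baits, but with Brugia malayi in mosquitoes, total RNA capture drags along so much rRNA that it takes about two to six times more sequencing than selecting poly(A) RNA beforehand. My worm is a close relative. Results aren't uniform across labs, so I'll let a small pilot choose.

First I'll split the extracts. The Wolbachia portion stays as total RNA, since selection would lose bacterial messages. A clean bacterial capture won't tell me how the worm capture will behave.

Next I'll take the pool with the lightest infection, run the worm capture from total RNA and get a shallow read set. I'll map to fly, worm and bacterium together. I must keep multimappers, or the repeated rRNA loci will drop out of view. I'll also strike genes that overlap rRNA from my coding counts.

The reads I need equal desired coding counts / (worm-mapped fraction × coding fraction). For now I can borrow Brugia's coding fractions, 0.2 to 0.3 unselected and about 0.5 selected. Getting two million from 40 million means the product of my two fractions must reach 0.05. Whichever route I take, I'll subsample the final data to see that gene detection levels off.

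I'll hold back 1,000 ng of the pilot RNA for poly(A) selection, and start from the Brugia conditions of 200 ng of library hybridized at 65 °C for 24 hours.

If total RNA reaches 0.05, I'll keep it. If it falls short because of rRNA, I'll capture the selected aliquot. If both are poor, I'll investigate worm abundance, the baits and the annotation. If selection does better, every worm library gets selected before capture.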